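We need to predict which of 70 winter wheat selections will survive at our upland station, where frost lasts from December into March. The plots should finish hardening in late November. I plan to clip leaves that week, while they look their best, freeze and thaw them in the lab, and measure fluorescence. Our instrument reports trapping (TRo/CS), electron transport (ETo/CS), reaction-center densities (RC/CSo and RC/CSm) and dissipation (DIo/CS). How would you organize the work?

Move the collection to February, after weeks of frost but before growth resumes, and pick only undamaged leaves. Freshly hardened foliage looks ideal, yet its readings usually relate weakly to survival.

Across selection means, correlate trapping, electron transport and both densities with dissipation. If all four correlations are negative, typically −0.4 to −0.8, rank on those indicators, with the highest being hardiest. If any is positive, suspect insufficient acclimation and collect again later. This check needs no survival data, but its support is retrospective, so confirm your finalists by whole-plant regrowth.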